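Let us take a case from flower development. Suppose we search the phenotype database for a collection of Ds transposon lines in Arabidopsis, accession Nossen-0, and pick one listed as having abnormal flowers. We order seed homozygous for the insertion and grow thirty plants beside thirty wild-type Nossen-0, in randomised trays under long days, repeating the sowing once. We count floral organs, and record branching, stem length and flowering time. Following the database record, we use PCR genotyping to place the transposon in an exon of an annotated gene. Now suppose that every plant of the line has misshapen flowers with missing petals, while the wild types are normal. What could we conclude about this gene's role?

Your comparison would establish that the line has a reproducible, heritable floral defect. The harder step is getting from the line to the gene, because all thirty plants share their ancestry as well as the insertion. Any other mutation fixed in that stock would appear in every plant, in both sowings, and in none of your wild types. PCR confirms where Ds sits, but cannot show that it causes the defect.

A second mutation is a realistic possibility here. Ds can land in one gene and excise again, leaving a frameshifting footprint that your PCR would never see. It can also cause nearby deletions, and the transformation that produced the starter lines can leave lesions of its own. One recessive mutation would be enough. An exon insertion probably does disrupt your gene, but most single knockouts in Arabidopsis have no obvious phenotype, and you chose this line because it looked abnormal. That choice enriches for floral mutations whether they are tagged or not. The insertion may well be responsible, but the alternative is too substantial to dismiss.

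I would backcross to Nossen-0 and genotype roughly a hundred F2 plants. Recovering the same defect in plants without the insertion would point to another lesion. Perfect cosegregation would be encouraging, although Ds tends to jump locally, so a footprint could be tightly linked and travel with it.

As it stands, you could conclude that this line has abnormal flowers and carries an insertion in a candidate gene. You could not yet say that the gene is needed for petal development. For that, rescue the defect with a wild-type genomic copy, or show that an independent insertion or CRISPR allele gives the same flowers and fails to complement yours. The branching, stem length and flowering time results need the same confirmation.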